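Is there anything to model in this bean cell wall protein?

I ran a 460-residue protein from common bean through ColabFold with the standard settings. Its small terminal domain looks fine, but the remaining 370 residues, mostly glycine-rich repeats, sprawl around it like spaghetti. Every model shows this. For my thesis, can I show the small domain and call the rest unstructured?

Low-complexity repeats can have many database matches and still receive almost none from ColabFold's MMseqs2 search, probably because it suppresses compositionally biased hits. Unaligned repeats tend to come out as coil, so your spaghetti may reflect the search. Models sharing one alignment cannot settle that by agreeing.

Plot the number of non-gap sequences per position. If it collapses over the repeats, search your unmasked sequence with Jackhmmer against UniRef90, small BFD and MGnify. Pool the hits, starting with cutoffs of 50% coverage and 20% identity. Lower the coverage cutoff if your small domain loses its homologues. Then plot again. The gain can be a hundredfold or more, although this has not been widely tested.

Use the new alignment for five Amber-relaxed models with eight ensemble passes, and repeat the run independently. A recurring fold belongs in your thesis as a hypothesis, even near pLDDT 50, alongside the default result. Don't trust its atomic details, since the extra hits may share only composition and AlphaFold2 can invent solenoids.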